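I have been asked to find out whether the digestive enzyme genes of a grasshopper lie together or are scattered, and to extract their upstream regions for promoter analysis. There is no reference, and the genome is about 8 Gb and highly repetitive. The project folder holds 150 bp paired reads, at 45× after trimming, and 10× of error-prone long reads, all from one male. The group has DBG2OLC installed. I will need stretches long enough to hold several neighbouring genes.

I should give DBG2OLC only reasonably long contigs of single-copy depth. It uses them as landmarks to decide which long reads overlap. Collapsed repeats put the same landmark in unrelated places, shallow contigs are often mistakes, and scraps hold few informative k-mers. Including everything could break up the very gene neighbourhoods I need.

1. I will build unscaffolded contigs with SparseAssembler and tabulate their lengths and depths.
2. I will plot depth against length and locate the band of long contigs. Expected k-mer depth is C × (L − k + 1)/L. With trimmed coverage 45, read length 150 and k of 41, that gives 33, though the plot decides.
3. For a centre of 33, I will start by keeping depths of 17 to 50 and lengths over 300 bp. Losing most contigs and some 40% of the bases would not alarm me. The long reads still contain that sequence, and the result can be both larger and less broken.
4. I will also test a lower floor, because this male's single X and his heterozygous regions can yield real half-depth contigs.
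5. I will use long reads of 1 kb or more with `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`, leaving chimera removal on despite the low coverage.
6. Support for filtering is narrow, so I need an otherwise identical unfiltered control. Then I will vary cutoffs and parameters, judging N50 and total length together and setting `LD 0` whenever the contigs change.
7. I will run consensus with the same contigs used for assembly, then polish with short reads.
8. I will check BUSCO recovery and map the pairs back, looking for high proper pairing and single peaks in depth and insert size.

Only then will I locate the genes. Longer contigs do not prove correct joins, so I will inspect read support across any cluster. Repeats will stay incomplete, and genes on separate contigs could still be neighbours.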